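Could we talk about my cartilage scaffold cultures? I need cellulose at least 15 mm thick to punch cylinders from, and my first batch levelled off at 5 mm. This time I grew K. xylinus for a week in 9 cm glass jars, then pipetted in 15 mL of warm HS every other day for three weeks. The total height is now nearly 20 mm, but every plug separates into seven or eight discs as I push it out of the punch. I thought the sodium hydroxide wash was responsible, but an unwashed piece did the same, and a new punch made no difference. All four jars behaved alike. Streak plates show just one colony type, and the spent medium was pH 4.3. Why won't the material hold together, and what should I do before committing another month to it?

Feeding over an unanchored pellicle is almost certainly making the discs. Each 15 mL addition submerges it under about 2.4 mm of medium, and the bacteria start a new sheet at the fresh air surface. Ten or so feeds fits seven or eight discs. Your pH is normal, but the existing layers won't fuse.

Even 1 mm feeds can sink a floating pellicle, so anchor it. Fix sterile stainless steel mesh level at the starting liquid surface, so the first pellicle grows into it. Use openings near 1 mm: much finer mesh doesn't grip, while coarser mesh loses more cellulose at harvest.

Before committing a month, check this with your strain in a ten-day feeding trial on newly formed pellicles, with two jars per treatment:

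- My best bet is mesh plus about 6 mL of HS daily from above. If gaps appear, check attachment, then reduce the feed if liquid keeps pooling.
- Alternatively, feed a freely floating pellicle underneath through a tube fitted before inoculation. This avoids flooding, though diffusion may limit thickness.
- Leave one pair unfed as a control for cohesion.

Punch and peel each, then continue with whichever thickens without splitting. Allow four to six weeks and aim for 18 mm so you can trim the loose underside. Starting spare mesh jars now will save time if that method works.

If neither gets there, blend your washed discs, freeze-dry at 1 to 2% solids in cylindrical moulds, and crosslink with citric acid. These scaffolds are weaker and need a cytotoxicity check, but admit chondrocytes more readily.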